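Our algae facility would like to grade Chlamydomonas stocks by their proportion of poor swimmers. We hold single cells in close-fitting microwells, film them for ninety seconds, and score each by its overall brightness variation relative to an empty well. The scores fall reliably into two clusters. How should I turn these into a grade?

Counting the low cluster could condemn healthy cells filmed during a temporary lull. Confined bacteria have such lulls, but whether your algae do needs checking. Plot SD(sliding 5-second window)/SD(empty well) for each cell. If the pooled values are bimodal, set a threshold where two fitted, weighted Gaussians cross. Grade stocks by cells that stay below it nearly throughout, tentatively in over 90% of windows, and state the filming time. List switching cells and total time spent low separately. If no cells switch, your existing scores will do.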